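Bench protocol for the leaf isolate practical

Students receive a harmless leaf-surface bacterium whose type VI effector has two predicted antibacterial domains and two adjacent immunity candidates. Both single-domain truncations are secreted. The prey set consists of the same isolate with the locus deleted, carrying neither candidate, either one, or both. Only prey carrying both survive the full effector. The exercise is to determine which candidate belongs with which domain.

1. Keep the supplied prey. A second species, attacked by a strain stripped of its other antibacterial effectors, is needed when kin resist a domain even without immunity, concealing that pair. These kin require both immunity genes, which indicates that both domains harm them.

2. Compete each truncation against all four prey, including an empty-vector attacker to establish baseline survival.

3. Compare log prey counts and pair each domain with the candidate that alone restores survival, because specific rescue identifies its partner. Self-competition is sufficient here.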